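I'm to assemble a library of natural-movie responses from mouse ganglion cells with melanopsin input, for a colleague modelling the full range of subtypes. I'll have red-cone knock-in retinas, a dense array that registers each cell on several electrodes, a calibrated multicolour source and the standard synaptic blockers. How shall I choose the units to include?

Spike sorting would be most people's concern, but several electrodes per cell should keep that manageable. What bothers me is selecting by a signal that needs something besides the property I want, because whatever lacks that something drops out unseen. Microscopists lose sight of bound motor proteins this way, when the motors wobble too much to diffract.

With blockers, my hidden requirement would be spiking on melanopsin alone. Weak currents probably just nudge synaptically driven firing. Using 10 s steps, I could get only a third of the putative cells and hand over a library that is probably mostly M1.

So I'll also classify before the drugs, with cone-matched melanopsin-high and melanopsin-low steps, both saturating rods. I'll require extra firing late in the high step, without a matching gain at onset. Other labs' experience is mixed, so I'll check the added yield and estimate false positives in melanopsin knockouts. Blockade comes last, and because the two tests may share hardly any cells, passing either gets a unit into the library.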